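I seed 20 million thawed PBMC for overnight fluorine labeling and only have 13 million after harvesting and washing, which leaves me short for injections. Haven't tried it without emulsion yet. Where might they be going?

Most are probably dying after the thaw, with others sticking to the plastic or leaving in the washes. Recovering 65% of thawed PBMC after overnight culture is quite ordinary even without emulsion, so the immediate fix is to seed about 1.7 times what you need, or 34 million to inject 20 million.

These are the places I'd look, in order:

- Delayed death removes cells that looked viable at thawing. Thaw quickly, dilute into warm medium, and culture at about 2 million per mL with 10% serum. If you see stringy clumps, treat with DNase I at about 100 µg/mL for 15 minutes after thawing.
- Monocytes adhere overnight, and labeling may make them stickier. They are too few to explain your whole loss, but matter disproportionately because they take up the most label. Use ultra-low-attachment plates or polypropylene, and harvest with cold PBS containing 2 mM EDTA for 10 to 15 minutes, though many may still stay behind.
- Each wash can cost 5 to 10%. Spin at 400 g for 10 minutes, minimize transfers, and leave a little liquid over the pellet.
- The emulsion may add toxicity at high doses. If so, halve the dose or rest the cells for two hours before adding it, then check that fluorine per cell is still adequate.

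To separate these, split one thaw into wells with and without emulsion, ideally in both your usual plastic and a low-attachment plate, using 2 million cells each. Count live and dead cells at seeding, at harvest before any spin, and after the last wash. Acridine orange with propidium iodide helps here, because droplets and debris can confuse brightfield counts.

Similar losses before spinning, with or without emulsion, point to death or adherence, and a look at the emptied well under the microscope will tell you which. A drop after spinning implicates the washes, while extra loss in labeled wells implicates the emulsion. Compare monocyte yields too, since CD14-positive cells can fall sharply with labeling despite good viability. Include CD33 or CD64 in case CD14 has merely dimmed.

If recovery stays around 65% with good viability and monocytes preserved, I'd simply budget another vial, or use fresh cells if vials are limiting.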